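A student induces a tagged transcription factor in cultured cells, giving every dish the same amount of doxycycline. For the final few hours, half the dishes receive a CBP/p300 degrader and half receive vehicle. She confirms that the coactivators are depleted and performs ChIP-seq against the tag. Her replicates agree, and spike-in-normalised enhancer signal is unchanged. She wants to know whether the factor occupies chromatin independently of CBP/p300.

**Question 1. What can she claim so far?**

She can claim only that signal was unchanged at equal doxycycline doses. Even brief CBP/p300 degradation can increase transgene expression. Below saturation, signal roughly follows abundance times binding per molecule, so twice the protein would hide a halving of binding. Evidence for the increase comes from one cell line, and masking is inferred, so she must check her own cells.

**Question 2. Can normalisation rescue the comparison?**

It cannot. Spike-ins correct technical recovery and leave differences in the factor's abundance untouched. Dividing by protein level is also unreliable, because binding may saturate or be cooperative.

**Question 3. What should she do next?**

She should quantify nuclear tagged protein by immunoblot on the exact ChIP schedule. If levels already agree, her comparison stands. Otherwise, she should titrate doxycycline in the degrader arm until protein matches vehicle, then repeat ChIP, verifying abundance and depletion in that batch. Persistent signal at previously CBP/p300-rich sites would then show that the coactivators are largely dispensable over that interval.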